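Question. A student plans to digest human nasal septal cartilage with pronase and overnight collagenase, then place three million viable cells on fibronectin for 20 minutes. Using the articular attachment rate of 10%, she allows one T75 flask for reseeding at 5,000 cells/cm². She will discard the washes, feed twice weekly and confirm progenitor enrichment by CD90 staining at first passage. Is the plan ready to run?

Model answer. The plan borrows a capture rate from another tissue, for a method that is not specific to its target. Such a method collects every cell able to respond, and that share can differ widely between tissues whatever the number of target cells.

Here, non-progenitors can also bind fibronectin. The size of the effect has to be measured, and in septal digests about 55% of cells can attach. She could therefore have five times more cells than her flask allows for. Her stain would falsely reassure her, because CD90 can reach 85% or more by first passage with or without selection.

The plan needs revising. She should expect about 1.65 million attached cells and provide for 70% attachment, or 2.1 million. That requires 420 cm², or six T75 flasks, plus space for controls. Laboratories report mixed results, so she should measure each donor's yield by subtracting the cells in the supernatant and washes from the input, with microscope counts as a cross-check.

She should also culture the unattached cells and an unsorted aliquot. The attached fraction can match both in markers and growth, and has shown no matrix advantage over unsorted cells. Because findings conflict on collagen expression and on the multipotency of unattached cells, she should compare matrix, collagens I and II, and three-lineage differentiation in all three populations, at one passage and across several donors.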